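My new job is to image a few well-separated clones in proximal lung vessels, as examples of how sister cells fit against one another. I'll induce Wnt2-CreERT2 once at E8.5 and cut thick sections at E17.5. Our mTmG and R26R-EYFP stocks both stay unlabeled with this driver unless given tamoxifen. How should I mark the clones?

Most people would worry about leak, but neither stock labels without induction.

What catches my eye is that a short pulse reaches only some cells, which misleads whenever coverage is assumed complete. Cotransfection has that trap, since cells expressing one plasmid often fail to express all the others. Here, mTmG can mark over tenfold fewer cells than its dimmer Rosa26 counterpart, making real capillary descendants seem absent. Excluding a fate would require comparing reporters.

I only need isolated examples, though, in vessels that mTmG does label. Sparse marking helps keep neighboring clones apart, and membrane GFP shows cell outlines. I'll make the usual choice of mTmG, titrate tamoxifen to clonal density, and take confocal stacks through isolated clusters.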